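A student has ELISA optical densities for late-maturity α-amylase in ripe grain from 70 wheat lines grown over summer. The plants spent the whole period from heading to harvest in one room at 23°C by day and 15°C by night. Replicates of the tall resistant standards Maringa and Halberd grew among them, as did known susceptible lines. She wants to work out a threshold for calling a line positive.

Hastily rejecting these standards because it was summer would waste valid controls. Tall wheats with 7B (LMA-1) resistance can produce the enzyme when warm growth is followed by a cool shock. A threshold then needs negatives verified to stay low after shock, such as Hartog and Janz. That effect varies among laboratories, so anyone applying a shock should compare treated and untreated standards. Her plants had one steady regime, and the usual derivation holds.

An uninduced resistant sample gives a background reading, b, multiplied by plant and assay variation, e. Thus OD = b × e, and ln(OD) = ln(b) + ln(e). Log readings from Maringa and Halberd therefore estimate the background's mean, m, and standard deviation, s. If these logs are roughly normal, very few true negatives exceed m + 3s. Converting back gives the threshold:

T = exp(m + 3s).

She should confirm that the susceptible controls clearly exceed T, then flag entries above it. The multiplier of three is a convention to validate against locally known lines.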